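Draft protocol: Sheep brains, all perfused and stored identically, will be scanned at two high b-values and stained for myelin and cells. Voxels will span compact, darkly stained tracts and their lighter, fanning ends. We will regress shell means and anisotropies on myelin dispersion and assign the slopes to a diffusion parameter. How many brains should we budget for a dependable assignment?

Comments: Uneven fixation would be the usual concern, but your handling is uniform.

Before counting brains, notice that your predictor changes alongside something else that moves the readout. Their effects merge, and replication only makes the mixture more precise. Likewise, a bacterial mutant can seem to stimulate macrophages normally, probably because they swallow more of it, however tight the replicates.

Here the fanning ends have less myelin. In macaque tissue, the resulting small shift in spherical mean makes dispersion look like extra-axonal space replacing axons. I suspect the same in sheep, in which case extra brains would buy confidence in the wrong parameter. Base the budget on a joint regression.

1. In a pilot, inspect correlations among both stains' densities and dispersions.
2. Fit all four centred metrics together, with an intercept.
3. Refit with myelin dispersion alone. A different winner signals shared variance.
4. Choose the sample size from the adjusted slopes' uncertainty, including variation between brains.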